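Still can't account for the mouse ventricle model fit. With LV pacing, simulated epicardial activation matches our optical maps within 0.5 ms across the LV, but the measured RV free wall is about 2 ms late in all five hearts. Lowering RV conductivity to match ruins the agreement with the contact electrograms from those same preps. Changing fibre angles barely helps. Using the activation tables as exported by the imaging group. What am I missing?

My best bet is how the optical RV upstrokes were timed. The mouse RV wall is thin enough that the septum probably contributes fluorescence. With LV pacing, the upstroke can rise quickly and then climb slowly, delaying the 50% crossing enough to explain your gap. If the original model fits the electrograms, your two measurements probably disagree with each other, and no conductivity will satisfy both.

First, leave the model out and plot optical minus electrogram activation time at matched sites, using the steepest negative slope for unipolar signals. An extra 2 ms confined to the RV puts the problem in the measurements.

Ask the imaging group for one heart's raw movie, stimulus channel and export script, and whether the LV and RV were handled separately. Check whether the late sites have two-phase upstrokes, which needs a fast dye, fast sampling and minimal filtering. If so, retime both ventricles at the peak Savitzky-Golay derivative, using the shortest stable window and confirming that the peak falls on the first phase. A remainder near 1 ms can still be artifact, so fit the RV to the electrograms, and either mask those pixels or compare against a depth-weighted simulated signal.

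If the upstrokes are well resolved and uniform, the error's spatial pattern helps separate the other causes:

1. The ventricles have different time zeros. An abrupt step at a region boundary suggests separate recordings, cameras or cropped analysis windows, and 2 ms is only two frames at 1 kHz. Reference both to the recorded stimulus onset. Check the pulse width too, since timing from opposite edges of a 2 ms pulse would do exactly this.
2. They were processed differently. A dimmer RV may have received extra causal filtering or a different activation criterion. This also gives a step, but it disappears when you reprocess both with the same zero-phase filter and criterion. Mask pixels with poor signal.
3. The camera has a rolling shutter. The error would ramp along the sensor's readout direction, including within the LV, which makes this less likely. Correct it using the line readout time.

Don't simply subtract 2 ms, since the bias can vary between sites.

If the optical and electrical times agree at matched sites, return to the model and examine coupling at the septal junctions and any fast endocardial layer. Both can change RV arrival time without altering free wall conductivity.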